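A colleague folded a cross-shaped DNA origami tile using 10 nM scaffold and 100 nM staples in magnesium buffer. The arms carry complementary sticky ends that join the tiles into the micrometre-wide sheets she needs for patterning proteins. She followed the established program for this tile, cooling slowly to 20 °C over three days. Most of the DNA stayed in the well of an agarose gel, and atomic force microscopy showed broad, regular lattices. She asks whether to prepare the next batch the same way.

Yes, she should repeat the program. A long ramp becomes a problem when the desired product is a separate monomer. Folding can then be over within a few hours, and the remaining warm time appears mainly to join finished objects into unwanted multimers. In that case it pays to locate the folding window by light scattering, anneal only there and chill quickly.

Her tiles, however, are built to join into sheets. Assembly is not finished when each tile has folded, because the sticky ends still have to pair, generally at lower temperatures. Slow cooling gives wrongly attached tiles time to detach and lets ordered lattices grow. Stopping just after the tiles fold would remove a stage she needs.

The material in the well is also expected, since sheets of that size are too large to enter the gel. Microscopy is the appropriate check, and it shows the intended order. She can keep the same mixture and three-day ramp, pipette the product gently, and image a sample of each batch before adding protein.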